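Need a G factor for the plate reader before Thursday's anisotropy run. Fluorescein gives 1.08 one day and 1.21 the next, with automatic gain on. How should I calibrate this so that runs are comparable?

Turn off automatic gain, which is probably shifting the relative sensitivity of your two channels. Set the gains so that your brightest sample reads about 70% of saturation, then lock them along with the filters, focal height and temperature.

Read triplicates of fresh fluorescein (10 to 100 nM in 10 mM NaOH, roughly matching your samples' brightness) and blanks, using your assay's plate type and volume. Subtract the blanks from each channel, then calculate G = (parallel/perpendicular) × (1 − r)/(1 + 2r), taking r as about 0.02 at room temperature. This G multiplies the perpendicular signal, so check whether your software expects the reciprocal.

Repeat on two days before Thursday, aiming for agreement within 1 to 2%. Include fluorescein on every plate and save the raw intensities so you can correct any drift.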